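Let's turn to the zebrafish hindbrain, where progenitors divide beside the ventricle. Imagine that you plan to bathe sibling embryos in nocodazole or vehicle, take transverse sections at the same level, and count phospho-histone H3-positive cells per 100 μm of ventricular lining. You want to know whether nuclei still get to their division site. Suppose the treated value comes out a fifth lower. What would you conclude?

The words "per 100 μm" would catch a specialist's eye, because this drug can change the length of the lining itself. In slices of embryonic day 13 mouse cerebral wall, 10 μM nocodazole lengthens the apical surface some 1.2–1.3-fold. Keep every mitosis, spread them that far, and you lose about a fifth of your density.

Even in mouse, different labs get different answers, and the amount isn't established for fish. So take the sections you count, pick two anatomical landmarks, and trace the lining between them. Divide the treated length by the vehicle length. If that comes out above one, multiply your treated density by it.

Is that guaranteed to give the right answer? The arithmetic of dilution is dependable. The correction is a usable estimate in one direction, and it misses any spreading from head to tail, across your sections. A little deficit left over could hide a normal or even raised number of mitoses. So trace first, correct if needed, and refuse to diagnose failed migration from a small remainder alone.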